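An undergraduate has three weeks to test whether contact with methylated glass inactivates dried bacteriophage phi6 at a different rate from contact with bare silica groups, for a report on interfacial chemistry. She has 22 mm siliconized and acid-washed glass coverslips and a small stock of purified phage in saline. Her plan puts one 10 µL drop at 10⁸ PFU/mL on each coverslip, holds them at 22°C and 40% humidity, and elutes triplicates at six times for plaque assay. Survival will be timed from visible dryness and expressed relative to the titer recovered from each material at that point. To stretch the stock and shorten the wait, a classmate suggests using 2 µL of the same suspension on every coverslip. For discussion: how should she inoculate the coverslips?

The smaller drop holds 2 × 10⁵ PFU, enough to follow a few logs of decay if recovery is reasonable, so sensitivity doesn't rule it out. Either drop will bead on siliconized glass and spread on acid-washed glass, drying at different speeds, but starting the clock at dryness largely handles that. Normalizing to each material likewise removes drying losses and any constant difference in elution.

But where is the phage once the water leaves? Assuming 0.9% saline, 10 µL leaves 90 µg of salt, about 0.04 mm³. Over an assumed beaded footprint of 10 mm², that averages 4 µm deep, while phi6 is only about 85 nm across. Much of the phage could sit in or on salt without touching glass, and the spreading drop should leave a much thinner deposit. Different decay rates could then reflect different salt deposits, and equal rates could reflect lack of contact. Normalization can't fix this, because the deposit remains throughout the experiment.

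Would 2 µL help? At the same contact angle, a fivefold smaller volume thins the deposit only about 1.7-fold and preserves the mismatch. The mismatch comes from the footprint, so that is what she needs to control. Everything in a beaded drop, phage as well as salt, ends up more crowded than in a spreading one. Equal volumes on equal areas would match both at once.

That shows the deposits differ, but cannot tell me whether survival will change, or in which direction. Limited experimental evidence on dried viruses suggests that more infectious units per wetted area stay detectable longer, often severalfold for a tenfold difference. That knowledge comes from other viruses on glass, so the size for phi6 is uncertain.

I would have her dilute the stock fivefold in the same saline and dry 10 µL in removable wells 3 mm across on both materials, without rinsing. This saves as much stock as the classmate's idea and gives about 3 × 10⁴ PFU per mm². She should photograph trial deposits to confirm that the liquid neither retracts nor leaks, and include a tenfold lower dose on each material to reveal any density effect.

A difference at matched density can then be credited to the surface, though her report should describe phage dried in saline on each glass, since direct contact is not assured.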